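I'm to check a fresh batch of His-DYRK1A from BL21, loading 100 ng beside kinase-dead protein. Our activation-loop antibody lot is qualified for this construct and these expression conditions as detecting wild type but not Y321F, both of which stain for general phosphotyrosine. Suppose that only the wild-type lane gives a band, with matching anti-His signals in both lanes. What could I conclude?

An empty lane raises the question of failed transfer, but matching His signals would dispose of that.

I'd be naming a residue from a control that loses every autophosphorylation site. That goes wrong if the antibody also sees other positions, as is probably the case when phospho-HIPK2 (Tyr361) antibody detects bacterial DYRK1A-Y321F. Similarity and past use alone wouldn't reassure me.

Our lot, however, gives no signal on Y321F, although that mutant carries phosphotyrosine elsewhere. The other sites are there to be bound, and the antibody ignores them. This holds for the very construct and host that I'll use.

I can run the two lanes and read them in the ordinary way. Given that result, I'll record that the batch is autophosphorylated on Tyr321, noting the antibody lot and its existing qualification.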